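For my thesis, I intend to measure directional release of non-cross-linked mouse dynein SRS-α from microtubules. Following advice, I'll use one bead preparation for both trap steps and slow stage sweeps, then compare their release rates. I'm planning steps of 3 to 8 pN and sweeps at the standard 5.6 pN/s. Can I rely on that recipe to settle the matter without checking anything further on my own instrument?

The usual approach is to trust steps alone, which misses that this fusion's faster forward release becomes undetectable under slow ramps. Running both is the right course, but you must check that your data permit a comparison.

Force overlap matters most. Sweeps break this bond at roughly 1 pN, so steps starting at 3 pN may share almost no usable range with them. That would leave the question undecided, since the sweeps could miss real asymmetry at higher loads. Add steps near 1 pN and count the events in each force bin.

Also measure your loading rate, because 5.6 pN/s is only nominal. Keep the trap fixed, sweep both ways, and retain attachments starting from zero force. Obtain r(F) from the slope over the last 200 ms before each rupture. Above 0.5 pN, use k(F) = r(F)p(F)/S(F), taking p as the probability density of rupture forces and S as the unbroken fraction.

Then overlay the well-filled bins for each direction. Accept the steps where the protocols agree, and present both results as protocol dependent where they differ.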